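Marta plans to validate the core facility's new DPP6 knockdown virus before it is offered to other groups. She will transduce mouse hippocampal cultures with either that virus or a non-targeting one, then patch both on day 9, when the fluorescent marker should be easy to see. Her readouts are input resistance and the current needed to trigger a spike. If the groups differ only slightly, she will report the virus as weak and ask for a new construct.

A small difference on day 9 would not justify rejecting this virus. In mouse cerebellar granule cultures, DPP6 knockdown changes resting conductance far less at 8–10 days than at about two weeks, probably because the younger cells are electrically immature. Controls of the same age can reveal an early effect, but they cannot show how big it will become, and a visible marker shows only delivery.

Hippocampal neurons carrying this construct may keep a different schedule, so Marta should test the timing before committing to either age. She should plate sister cultures from one dissection and measure both readouts in about ten control and ten knockdown cells on days 8–10, then repeat this on days 14–18. At each age she should calculate the knockdown-minus-control difference, and she should also compare the young controls with the older ones.

A widening difference or shifting controls would make days 14–18 her first choice for validation. Day 9 is acceptable only if both hold steady. She should plate the extra coverslips and withhold her verdict until both ages are recorded.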